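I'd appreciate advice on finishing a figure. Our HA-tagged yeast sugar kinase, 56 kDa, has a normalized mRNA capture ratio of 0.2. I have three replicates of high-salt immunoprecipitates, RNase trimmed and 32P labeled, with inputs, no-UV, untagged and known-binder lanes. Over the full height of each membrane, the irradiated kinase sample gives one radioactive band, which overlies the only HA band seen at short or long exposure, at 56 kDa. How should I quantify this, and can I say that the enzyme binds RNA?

You can use the standard measurement at the expected mass. Weak hits need more elaborate treatment when label runs away from the main band, where it may mark a minor form of the protein or a fragment made after lysis. Your entire lane contains one labeled band on one HA species of the right size, so there is nothing else to assign.

1. Check the controls at 56 kDa. The unirradiated sample should contain comparable HA signal with little or no radioactivity, and the untagged sample should have neither. The known binder should show UV-dependent label. The no-UV lane matters particularly for a kinase, which might pick up radioactive phosphate without RNA.

2. Choose a phosphor scan and an HA exposure in which the band is unsaturated.

3. Draw an identical box around that position in each lane, and subtract nearby background from both measurements.

4. Divide net radioactivity by net HA signal for the tagged samples, with and without UV. Show the untagged counts alongside, without a ratio, since that lane has no HA signal to divide by.

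5. Plot the three replicates individually, pairing irradiated and unirradiated values from the same membrane. Raw ratios from different membranes will vary with isotope age and blot exposure.

6. Present the uncropped autoradiograph beside its HA blot, with size markers and inputs, so that readers can see the signals coincide.

If the controls behave as described, state that the enzyme crosslinks to RNA in cells, which supports the capture result. Avoid converting its signal relative to the known binder into an affinity or a bound fraction, because proteins differ in crosslinking and labeling efficiency. The low capture ratio could reflect weak affinity, inefficient crosslinking or a preference for RNA without a poly(A) tail. You do not need to settle that to finish this figure.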